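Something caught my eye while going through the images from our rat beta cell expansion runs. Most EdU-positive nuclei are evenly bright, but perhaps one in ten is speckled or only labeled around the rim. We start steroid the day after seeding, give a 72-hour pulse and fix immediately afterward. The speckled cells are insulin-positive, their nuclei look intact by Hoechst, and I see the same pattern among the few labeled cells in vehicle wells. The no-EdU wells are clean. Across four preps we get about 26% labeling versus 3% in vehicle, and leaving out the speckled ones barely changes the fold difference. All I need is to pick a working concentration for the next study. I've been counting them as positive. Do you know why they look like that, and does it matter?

Those are almost certainly normal replication patterns in cells that spent only part of S phase in EdU. Keep counting them as positive, as they won't affect your choice of concentration.

Different parts of the genome replicate at different times. Early S phase gives many fine foci throughout the nucleus, while mid to late S phase labels heterochromatin at the nuclear rim, around the nucleoli and in a few larger clumps. A cell that goes through all of S phase during your pulse labels everything and looks evenly bright. One that had just started when you fixed looks finely speckled, and one that was finishing when the EdU went in keeps the rim or coarse pattern, as do its daughters. With S phase lasting several hours and a 72-hour pulse, about one in ten is a reasonable share to catch at either end.

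Your controls fit that reading. Clean no-EdU wells argue against staining background, intact nuclei argue against dying cells, and the same pattern in vehicle means it isn't peculiar to the steroid. With 26% versus 3% across four preps, and a fold difference that holds either way, you don't need another experiment to explain it.

Use one threshold for mean nuclear EdU intensity, set from the no-EdU wells and applied to every condition, and check on a few images that it captures the speckled nuclei. Then pick the lowest concentration that reliably reaches the labeling plateau across preps without reducing beta cell number. If that dose sits right at the shoulder of the curve, go one step higher so small differences between preps don't cost you the response.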